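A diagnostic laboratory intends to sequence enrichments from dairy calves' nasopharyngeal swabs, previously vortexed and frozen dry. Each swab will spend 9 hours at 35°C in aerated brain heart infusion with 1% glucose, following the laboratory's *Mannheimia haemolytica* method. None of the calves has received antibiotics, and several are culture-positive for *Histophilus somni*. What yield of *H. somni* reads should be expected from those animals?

Drug carried over on the swabs is the obvious threat to growth, but these calves are untreated.

More important is that the waiting time was inherited from a different subject. A process that needs longer will be caught incomplete, and may be mistaken for one that cannot happen. Thus neurons deep in a cool, thick tissue slice seem resistant to a channel blocker after the customary short exposure. Block can take well over an hour, probably partly because the drug reaches them slowly.

Nine hours is enough for *M. haemolytica*, which plateaus at about 8, but catches *H. somni* unfinished. Expect low read counts, which could be misread as death in storage or an inadequate medium.

Although described as fragile and dependent on CO₂ and supplements, *H. somni* can grow from these swabs in this broth. It peaks near 14 hours, about four hours after even total 16S has levelled. Because the evidence is limited, the laboratory should draw its own curves. It should grow known positives and negatives in 14 mL each, pellet 1 mL at 0 hours and two-hourly from 8 to at least 16, and run species-specific qPCR. The routine harvest belongs at the *H. somni* peak in the positive group.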